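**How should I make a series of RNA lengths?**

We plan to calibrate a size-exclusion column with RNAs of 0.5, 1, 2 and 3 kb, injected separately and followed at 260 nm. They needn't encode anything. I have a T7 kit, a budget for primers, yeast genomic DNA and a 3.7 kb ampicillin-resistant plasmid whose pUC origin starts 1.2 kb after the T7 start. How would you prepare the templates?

**Best answer**

When only size matters, it is natural to treat any available DNA as tape to be cut to measure. But the farther a polymerase goes into unexamined sequence, the more chances it has to meet something that releases it. The template's end then sets only an upper limit on product length.

Your plasmid has a particular candidate. T7 polymerase can drop out within a pUC origin on around half its passes, probably at a terminator-like element, even when a motif search finds nothing. Few constructs have been examined, so that figure is a guide. Your two small standards would finish before reaching it, but both large ones could contain the same shorter RNA. The extra peak or shoulder would confuse your assignments.

Use the origin's near edge, 1.2 kb, as the limit for this plasmid. Make the 0.5 and 1 kb templates from it with suitably placed reverse primers. For 2 and 3 kb, amplify stretches of a long yeast gene, adding the T7 promoter on the forward primer, so that no backbone is transcribed. Make sure each template has just one promoter. Yeast DNA may hide other stops, so look at small DNase-treated samples of all four RNAs on a denaturing gel before injecting them.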